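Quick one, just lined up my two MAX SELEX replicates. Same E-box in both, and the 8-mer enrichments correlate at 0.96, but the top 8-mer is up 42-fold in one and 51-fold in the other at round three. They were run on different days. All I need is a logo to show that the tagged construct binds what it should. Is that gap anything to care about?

No, that gap doesn't matter. The same E-box and an 8-mer correlation of 0.96 show that your tagged MAX binds what it should, reproducibly. Enrichment compounds over rounds, so 42-fold versus 51-fold amounts to only about 7% per round, which small differences in washing or protein amount between days easily explain.

Make the logo from either replicate, or show both side by side, and give the round and the correlation in the legend. There's no need to repeat anything.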